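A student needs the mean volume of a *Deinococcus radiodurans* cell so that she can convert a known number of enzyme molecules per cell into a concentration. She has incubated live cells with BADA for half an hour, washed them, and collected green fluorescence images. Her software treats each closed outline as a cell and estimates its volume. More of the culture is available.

**What would a quick calculation get wrong?** It would underestimate concentration, by about half wherever two sisters are measured as one cell.

**Why would sisters merge?** In this species, such a pulse labels the outer wall, while septa stay essentially dark although they grow. That lasting contrast helps locate growth during a chase, but it hides cell boundaries.

**What should she do?** She should repeat the labeling with 15 µM Nile Red present for the last 15 minutes, wash, and split outlines at complete red septa. She can then divide molecules per cell by the corrected mean volume.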